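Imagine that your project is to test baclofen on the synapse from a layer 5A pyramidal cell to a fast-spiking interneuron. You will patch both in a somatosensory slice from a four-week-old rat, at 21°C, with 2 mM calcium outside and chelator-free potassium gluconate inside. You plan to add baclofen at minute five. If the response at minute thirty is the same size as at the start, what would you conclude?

You could be looking at roughly 50% inhibition. Left untreated, this rat synapse nearly doubles its response over 20–30 minutes, because the recorded pyramidal cell releases more transmitter. Its paired-pulse ratio, the second response divided by the first, falls too.

So use the first ten minutes to describe the synapse you started with. Keep stimulating until thirty minutes after presynaptic break-in, then collect 50–100 sweeps and make sure they are flat. Only then add baclofen, and judge it against untreated pairs given the same stimulation for the same time.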